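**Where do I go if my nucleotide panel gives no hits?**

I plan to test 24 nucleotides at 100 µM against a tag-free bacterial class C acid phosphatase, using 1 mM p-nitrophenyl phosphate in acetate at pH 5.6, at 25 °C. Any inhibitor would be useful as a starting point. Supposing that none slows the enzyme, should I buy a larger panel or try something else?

**Best answer**

All 24 verdicts would come from a single reaction condition. A compound's effect on an enzyme can weaken or even reverse when conditions change, so many negatives can share one blind spot. Yours would be the acidic buffer, and you might be shopping for an inhibitor that you already own.

For reasons unknown, cAMP can stimulate a class C enzyme at pH 5.6 yet inhibit it at pH 8. The evidence is narrow, but it justifies varying pH before buying anything. Run all 24 in both acetate at pH 5.6 and Tris at pH 8, incubating longer where the enzyme is slow. Stop 60 µL samples in 100 µL of 3 M NaOH, read at 405 nm, subtract blanks and divide by the vehicle rate at the same pH. Keep anything that reproducibly inhibits in either buffer.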